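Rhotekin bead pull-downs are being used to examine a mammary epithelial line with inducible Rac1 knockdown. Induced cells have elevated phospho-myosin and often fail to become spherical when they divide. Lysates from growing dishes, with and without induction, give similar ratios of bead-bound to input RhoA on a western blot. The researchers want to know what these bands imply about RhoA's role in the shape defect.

A pull-down band sums active RhoA from every cell, so each cell cycle phase counts only in proportion to its contribution.

Suppose G2 cells supply a share f of the control band, and knockdown multiplies their activity by k while changing nothing else. The band grows by the fraction f(k − 1). A doubling within a one-fifth share adds 20%, which blot variation easily conceals. Raising that share to four-fifths would make the same doubling add 80%.

It follows that the pull-down needs a G2-enriched sample. Treat subconfluent induced and uninduced dishes with about 9 µM RO-3306 for 16–20 hours, alongside vehicle and double thymidine dishes. Confirm comparable enrichment by DNA content. Lyse cold without a release period, because unequal speeds of mitotic entry would make f differ between groups. Use equal protein, divide bound by input RhoA, and compare within each condition over at least three independent repeats.

Keep all three conditions, since the case for G2 comes from one kidney model. Check any inferred role by attempting rescue with Y-27632 in freely cycling cells.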